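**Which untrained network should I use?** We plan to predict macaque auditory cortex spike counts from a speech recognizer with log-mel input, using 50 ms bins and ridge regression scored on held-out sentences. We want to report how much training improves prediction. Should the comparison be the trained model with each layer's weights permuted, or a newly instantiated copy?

**Best answer:** Overfitting is the usual worry with so many features, but held-out scoring keeps it from flattering either model.

Consider instead that one option makes its reference by scrambling a finished system. Scrambling can break abilities that the system had before it learned anything, and the subtraction then counts that damage as learning.

Here the ability is passing on the sound. Small default weights usually preserve most of it. Trained weights are typically larger, and once permuted they probably saturate units, so stimulus information can be lost. Your control could score too low, making training look more valuable than it is.

Take the new copy. Use the architecture's default initialization with several seeds, load neither trained weights nor normalization statistics, and keep the fixed preprocessing identical. Then fit the same regression, with the same lags, directly to the log-mel input. Early untrained layers should roughly match that score. If they fall far below it, look for saturated or silent units before reporting trained minus re-initialized as the benefit.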